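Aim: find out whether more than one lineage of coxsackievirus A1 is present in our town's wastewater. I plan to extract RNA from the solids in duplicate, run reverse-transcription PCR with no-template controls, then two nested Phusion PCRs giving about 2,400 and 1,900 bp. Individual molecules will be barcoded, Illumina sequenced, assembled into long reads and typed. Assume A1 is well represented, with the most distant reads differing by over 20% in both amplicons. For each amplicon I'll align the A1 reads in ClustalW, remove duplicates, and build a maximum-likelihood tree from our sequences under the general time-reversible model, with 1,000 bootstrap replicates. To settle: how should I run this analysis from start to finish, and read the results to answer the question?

Reads differing by over 20% point to more than one A1 lineage. Could a tree without outside references create that impression? References would help root it and name its branches, but the distances between your reads exist regardless, and Phusion and sequencing errors are roughly under 1%, far too small to explain them.

So run the analysis as planned: align each amplicon, trim ragged ends, remove duplicates and build the bootstrapped trees. View them unrooted, and count clusters separated by long branches with at least 70% support, reporting distances within and between them. Check that the clusters recur in both extractions and the controls are blank. Two or more such clusters for each amplicon establish that multiple lineages are present.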